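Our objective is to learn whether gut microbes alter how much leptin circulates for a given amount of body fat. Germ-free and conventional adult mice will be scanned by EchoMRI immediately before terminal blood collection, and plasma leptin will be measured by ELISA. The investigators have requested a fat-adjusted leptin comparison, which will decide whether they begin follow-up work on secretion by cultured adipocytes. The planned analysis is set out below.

The answer depends most on the fat measurement. EchoMRI tends to credit germ-free mice with extra fat because it misclassifies some of their abundant caecal contents, by an amount that varies between animals. Normal leptin could then look low for their fat mass and prompt needless follow-up work. Using caecum-free body weight does not remove the false fat, and repeating the scan after excision can bias conventional animals upwards.

Leptin will instead be adjusted for dissected fat.

1. After blood collection, one worker will remove and weigh the intact caecum and code the carcass.
2. A dissector with no knowledge of group or caecal size will weigh the interscapular brown, inguinal white and visceral white depots, using identical boundaries throughout.
3. We will fit log leptin = intercept + group effect + slope × log summed depot mass, checking that the groups overlap in depot mass.
4. The group effect and its confidence interval will guide the follow-up decision.

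The depot sum is an index rather than total fat. Because evidence for the scanner error is limited to young chow-fed males, we will also check whether germ-free scans read higher at matching depot weights.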